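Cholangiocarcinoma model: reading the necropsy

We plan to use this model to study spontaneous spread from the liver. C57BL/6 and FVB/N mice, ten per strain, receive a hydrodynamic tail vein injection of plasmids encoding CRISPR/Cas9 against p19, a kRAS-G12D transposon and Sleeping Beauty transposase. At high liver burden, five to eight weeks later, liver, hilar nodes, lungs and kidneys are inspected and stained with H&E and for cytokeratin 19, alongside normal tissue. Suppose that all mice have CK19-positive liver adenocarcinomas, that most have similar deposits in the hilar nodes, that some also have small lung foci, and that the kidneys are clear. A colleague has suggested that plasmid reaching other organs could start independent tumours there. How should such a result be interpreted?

Hydrodynamic injection works by briefly overloading the heart, so that fluid backs up the vena cava into the hepatic veins and forces plasmid through the sinusoidal fenestrae into hepatocytes. Lung and kidney take up some DNA, but their expression is typically orders of magnitude lower, and naked plasmid left in the blood is rapidly degraded.

For the colleague's suggestion to hold, a cell elsewhere would need to receive both transposon and transposase, integrate kRAS and, to progress this quickly, probably lose p19 as well. Even in the liver, only a small minority of transfected cells form tumours. With so much less delivery, independent cancers in other organs within eight weeks are very unlikely.

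The distribution also fits spread. Hilar nodes drain the liver and have no native epithelium from which an adenocarcinoma could arise. The lungs are the first capillary bed reached by cells leaving the hepatic veins, and small foci in only some mice are what later seeding would produce. The kidneys, which also encounter plasmid, are clear. Normal lung epithelium expresses CK19, so the foci are identified by their resemblance to the liver tumours on H&E, with the stain in support.

The result should be read as intrahepatic cholangiocarcinoma with frequent regional node metastasis and less frequent lung metastasis. The model suits the study of spontaneous spread, and incidence at each site can be reported by strain.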